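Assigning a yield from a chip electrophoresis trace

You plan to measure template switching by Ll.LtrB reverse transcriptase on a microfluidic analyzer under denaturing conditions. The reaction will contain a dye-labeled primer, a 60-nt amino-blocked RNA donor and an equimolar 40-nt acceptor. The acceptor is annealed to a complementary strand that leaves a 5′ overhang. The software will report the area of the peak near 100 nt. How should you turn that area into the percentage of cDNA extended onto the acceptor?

First find out whether that peak appears when the acceptor is missing. The analyzer sorts by size, and cDNAs lacking acceptor can fall in the same range as the product you want.

1. Assemble the complete reaction and a control that omits only the acceptor strand. Leave the complementary strand in the control, because the enzyme can copy it too.
2. Incubate both alike, run them on one chip, and compare their areas between about 90 and 110 nt. Any control signal comes from something other than switching to the acceptor.
3. To identify the contents of a suspect peak, run the complete reaction on a preparative gel and excise that size range. Amplify, clone and sequence the recovered cDNA.
4. Compare every read with the primer, acceptor, complementary strand and whole donor. Include internal donor positions, and keep going until each segment and junction has an origin. Score only acceptor-containing reads as successes.
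5. When a corrected percentage is required, try peak area multiplied by the fraction of reads with a donor-to-acceptor junction, then divide by total cDNA area and multiply by 100. This estimate is unvalidated and could err in either direction through PCR or cloning bias.

Why would a blocked donor give a product this long? The amino group does not stop this enzyme from switching to the end or the interior of another donor molecule. Copying that second donor adds about as much length as copying the acceptor would. Clone sequences demonstrate such products without settling how abundant they are.

Accept the software's area if the control trace is practically flat in that window. If the control has an appreciable peak, sequence the product of the complete reaction or record its area as the most that switching to the acceptor could account for.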